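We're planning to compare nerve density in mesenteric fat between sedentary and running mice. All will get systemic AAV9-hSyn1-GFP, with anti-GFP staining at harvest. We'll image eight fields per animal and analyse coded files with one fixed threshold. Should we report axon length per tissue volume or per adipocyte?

Best answer: Observer bias is already handled by your coded files and fixed threshold.

Both ratios, though, treat the labelled population as the entire population, and an unmarked subgroup can change without registering. The mouse line Hoxa3-Cre, for example, misses part of a hindbrain segment it supposedly covers, so neurons from there are wrongly excluded. If your promoter skips axon classes, you'll underestimate density and could miss an effect of running.

In inguinal fat, hSyn1 can miss tyrosine hydroxylase (TH) and CGRP axons despite their nerves' widespread synapsin, and anti-GFP doesn't help. The cause is unknown and reports conflict, so for mesenteric fat it's a suspicion to test. Pilot hSyn1 against EF1α, which labels both classes in the inguinal depot with less background than CAG. Use 1e12 vector genomes, wait four weeks, and score GFP within counterstained TH and CGRP axons. Take the vector with better coverage, then report both ratios for each class.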